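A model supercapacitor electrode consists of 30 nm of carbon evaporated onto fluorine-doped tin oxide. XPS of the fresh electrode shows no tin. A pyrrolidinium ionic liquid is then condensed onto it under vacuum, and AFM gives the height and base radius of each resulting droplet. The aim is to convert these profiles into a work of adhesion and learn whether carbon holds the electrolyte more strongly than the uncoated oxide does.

A spherical droplet of height H and base radius a has angle θ = 2 arctan(H/a). With surface tension γ, its work of adhesion is W = γ(1 + cos θ). Neither equation identifies the solid underneath, and the earlier spectrum cannot do so either, because arriving liquid can displace thin evaporated carbon.

Suppose a fraction f of the measured droplets ends up on oxide. In a simple picture with two populations,

mean angle = (1 − f)θ_carbon + fθ_oxide.

The measured contrast between coated and bare electrodes then shrinks by the factor 1 − f. Averaging more droplets leaves that factor unchanged. The real bias has no established size, so the remedy is to find conditions where the coating survives.

1. Convert thickness to dose using the monolayer height h = [M/(N_A ρ)]^(1/3), where M is molar mass, N_A is Avogadro's constant, and ρ is density.

2. Deposit 25, 50, 100, 150, and 200 monolayers on coated and separate bare pieces. Keep an undosed piece of each.

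3. Inspect gaps and pinholes after deposition by SEM at 20,000–100,000×. This is the decisive step. Look for oxide grains, withdrawn carbon, and small droplets among much larger ones.

4. Test suspect areas for AFM steps near 30 nm. Returning tin peaks support damage, but liquid can hide them, so their absence settles nothing.

5. Discard damaged areas and coating edges, where liquid can creep underneath. Compare surfaces at a shared dose below damage onset. If none qualifies, label the angles as apparent values on an altered surface and dose lower before calculating W.

6. Review roughness and the whole series. A continuous film that later develops droplets may indicate a wetting layer beneath them, so droplets need not mean weak attraction.

For imidazolium liquids, expect 20 nm of carbon on indium tin oxide to open by around 100–200 monolayers. The evidence is mainly qualitative, and this electrode's limit must come from its own images.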